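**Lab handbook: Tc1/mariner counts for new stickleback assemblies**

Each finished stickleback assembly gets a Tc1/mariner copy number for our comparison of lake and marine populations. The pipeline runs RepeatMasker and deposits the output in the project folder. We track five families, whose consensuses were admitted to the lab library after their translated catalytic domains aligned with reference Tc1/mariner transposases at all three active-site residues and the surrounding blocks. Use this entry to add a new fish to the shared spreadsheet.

A superfamily total can mislead when its library entries carry names that no transposase supports, because each hit just echoes the name. Our five families were classified from their catalytic domains, so that concern does not apply and a straightforward tally is correct.

1. Record the library version and settings from the run log. Fish can be compared only if they were annotated alike.
2. Select the rows for the five families and apply the project's usual length and score filters. This keeps marginal matches from being treated differently between samples.
3. Assign any doubly matched region to its best-scoring family, because related consensuses often recognise the same copy.
4. Merge neighbouring pieces that have the same family and orientation and continue along the consensus. Otherwise one interrupted element would be scored as several.
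5. Enter the insertions per family, their sum and the assembly's length and contiguity. Fragmented assemblies can lose repeats, so readers need these alongside the count.
6. Report the sum as Tc1/mariner copies from the five tracked families. There is no need to realign the proteins, since the consensuses stay the same from fish to fish.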